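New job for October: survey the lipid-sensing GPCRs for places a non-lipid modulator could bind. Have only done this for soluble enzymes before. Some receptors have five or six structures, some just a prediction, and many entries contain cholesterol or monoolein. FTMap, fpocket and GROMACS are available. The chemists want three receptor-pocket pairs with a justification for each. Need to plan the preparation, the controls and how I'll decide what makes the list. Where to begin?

I'll begin with a GPCRdb inventory, mapping every structure per receptor and treating predictions as weaker evidence. I'll strip fusions, partners, ligands, cholesterol and monoolein, saving the lipid positions as clues, then repair side chains and orient everything with OPM.

Controls come next: S1P1 with ML056 for the orthosteric site, CCR9 with vercirnon for an interior allosteric one, and bare lipid grooves as decoys. FFAR1 with AP8 and P2Y1 with BPTU cover lipid-facing pockets, where FTMap is unreliable and a miss excludes nothing.

Real interior GPCR pockets often miss the 16-cluster cutoff used for enzymes, so I'll keep those ranking top three in FTMap or the FTSite server in any structure, summing adjacent hot spots and widening the limit if interior controls fail.

I'll then favour pockets that recur across structures and offer enclosure in fpocket, polar anchors and subtype differences. The best five or six get three 200 ns GROMACS runs in POPC with cholesterol. Each final justification will give the evidence, main doubt and a testing mutation.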